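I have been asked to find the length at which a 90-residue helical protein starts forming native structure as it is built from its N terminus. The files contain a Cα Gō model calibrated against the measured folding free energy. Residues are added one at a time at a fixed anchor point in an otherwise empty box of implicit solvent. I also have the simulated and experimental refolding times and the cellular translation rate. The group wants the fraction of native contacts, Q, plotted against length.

My main decision is how long to wait between additions. Inside a ribosome tunnel, that wait would have to cover outward diffusion as well as folding, because residues arriving too quickly appear to pile up and inflate Q. But this box contains only the chain and its anchor. There are no walls to hold residues together and no channel to clear, so I have no escape time to measure.

The ordinary scaling will do. I will set the interval to the real time per residue × (simulated refolding time / experimental refolding time). That preserves the competition between synthesis and folding, which matters because these models fold far faster than real proteins.

I will keep the calibrated contact energy, run about 40 independent trajectories, and average Q at each length, taking the standard error across trajectories. The length where the curve starts to climb is the onset the group wants. My caption will say that it describes unconfined growth, since a ribosome could delay folding to greater lengths.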